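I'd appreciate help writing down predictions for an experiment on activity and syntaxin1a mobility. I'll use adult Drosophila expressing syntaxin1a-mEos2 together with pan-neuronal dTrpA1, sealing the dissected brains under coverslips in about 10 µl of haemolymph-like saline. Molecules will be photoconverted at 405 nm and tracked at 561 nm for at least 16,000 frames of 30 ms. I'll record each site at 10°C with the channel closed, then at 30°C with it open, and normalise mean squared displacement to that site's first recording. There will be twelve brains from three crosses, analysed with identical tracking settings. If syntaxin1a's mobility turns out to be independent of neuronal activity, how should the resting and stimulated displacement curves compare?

Let's write down what changes between our two recordings. We open dTrpA1, but we also warm the membrane by 20°C. Normalising to the first recording removes differences between sites, while leaving any direct effect of temperature in the ratio.

How big could that be? Absolute temperature rises only about 7%, from 283 to 303 K, but viscosity matters much more. Even in water, the two together speed diffusion about 1.7-fold, and membranes are generally at least as sensitive. If we take a rough factor of 1.3 to 2 per ten degrees, we get about 1.7 to 4 times faster diffusion for freely moving molecules. Confinement in clusters and localisation error will shrink the measured change, but the temperature effect would need to be within roughly 10% for the curves to look alike. A step of a few degrees might manage that, whereas this one is very unlikely to.

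We also always record the warm condition second, so thermal drift and deterioration in 10 µl of saline could contribute over recordings of at least eight minutes each. Once focus has settled, drift should be small over individual short tracks, so we'd expect this to be secondary.

If mobility is independent of activity, we should therefore still predict that the 30°C curve lies clearly above the 10°C curve, with a steeper initial slope and a normalised displacement of very roughly 1.5 to 3. That would look just like activity mobilising syntaxin1a. To separate the two, we need syntaxin1a-mEos2 brains lacking dTrpA1 taken through the identical temperature sequence, and independence then predicts the same rise in both genotypes. We should also move the baseline to about 22 to 24°C, below the channel's activation threshold, or stimulate at constant temperature. Only a change beyond that in the temperature-matched control can be attributed to activity.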